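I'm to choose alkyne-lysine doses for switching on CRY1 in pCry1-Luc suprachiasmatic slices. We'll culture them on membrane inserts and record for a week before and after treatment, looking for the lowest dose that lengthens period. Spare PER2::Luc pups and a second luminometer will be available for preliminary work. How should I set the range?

Using the spares would let a fusion protein speak for the native one. Attachments can obstruct contacts while the signal looks fine. In leaves, swapping fluorescent fragments between two partners can preserve the glow yet erase it from one organelle, possibly by covering a targeting signal.

Here luciferase hangs on PER2, CRY1's own partner. Whether that's the reason is untested, but PER2::Luc slices respond less, so I'd set my lowest dose too high.

In pCry1-Luc, I should provisionally expect up to double the lengthening at 5–10 mM, and nearly an hour at 1 mM, where the fusion line barely moves. I'll pilot vehicle, 1, 5 and 10 mM in both lines with a shared virus batch, and extend downwards if pCry1-Luc responds at 1 mM.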